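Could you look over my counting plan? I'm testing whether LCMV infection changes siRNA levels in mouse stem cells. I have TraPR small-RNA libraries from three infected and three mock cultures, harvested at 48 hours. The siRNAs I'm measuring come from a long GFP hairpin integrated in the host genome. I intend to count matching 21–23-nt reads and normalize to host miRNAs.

Your plan is sound. Size-based counting becomes risky when the reads being counted map to LCMV itself, because viral end fragments with an untemplated 5′ G survive TraPR and stray into that window. Your siRNAs map to a GFP transgene, so those fragments cannot enter your numerator, and they are not in your miRNA denominator either. You need no terminal-G filter.

Align trimmed 18–32-nt reads to a reference containing mouse, hairpin and virus, so that viral reads are assigned to their proper source. Count each read only once, since the hairpin's two arms create multiple alignments. Look for a length peak near 22 nt among the hairpin reads, then take all those measuring 21–23 nt, including any that start with G.

For each culture, multiply that count by 1,000,000 and divide by host miRNA reads. Compare infected with mock using cultures as your replicates, and describe any change as relative to miRNAs, since infection could affect that pool too.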